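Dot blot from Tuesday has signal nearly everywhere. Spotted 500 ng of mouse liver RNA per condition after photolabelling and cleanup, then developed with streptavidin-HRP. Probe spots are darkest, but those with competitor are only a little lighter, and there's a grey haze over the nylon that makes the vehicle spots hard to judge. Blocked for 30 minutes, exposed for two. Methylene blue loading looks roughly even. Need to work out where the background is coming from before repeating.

The haze is most likely streptavidin-HRP sticking to underblocked nylon, since it appears where I spotted no RNA. The weak competition is probably a separate issue, but I can't judge it until the blot is clean and unsaturated.

I'll first test strips carrying vehicle RNA and a biotinylated RNA standard. I'll block for an hour in a nucleic acid blocking buffer containing SDS, avoiding milk because of its biotin, and compare my current conjugate dilution with five- and tenfold more dilute. Then I'll wash four times for ten minutes, keep the membrane wet, drain the substrate and take exposures from five seconds upward. A strip without conjugate will show whether the substrate or imager contributes. Methylene blue goes on a duplicate strip.

If the haze clears but vehicle spots remain, the conjugate is binding RNA or, if I used click chemistry, biotin reagent is carrying over. A no-UV probe sample and a no-RNA mock cleanup will reveal leftover probe or reagent. Signal in either means adding a second column cleanup.

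If those are blank and competition is still weak across 500, 125 and 30 ng spots, I'll lower the probe concentration and preincubate with 20- to 50-fold competitor. Total RNA is mostly rRNA, though, so bulk labelling could hide good competition at a rare target. Pulldown qPCR on a candidate is the better test of that. If my probe has desthiobiotin (or possibly biotin) built in, the tag or linker may itself promote nonspecific crosslinking, so I'll also spot RNA treated with a matched ligand-free probe. If that is dark too, I'll try an alkyne probe and click the tag on after irradiation.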